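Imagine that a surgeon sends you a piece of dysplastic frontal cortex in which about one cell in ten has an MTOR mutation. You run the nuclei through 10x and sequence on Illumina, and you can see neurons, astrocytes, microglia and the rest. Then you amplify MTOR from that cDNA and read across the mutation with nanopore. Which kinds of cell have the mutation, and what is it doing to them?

You might match cell barcodes and trust the consensus, but those permissive calls can yield far more mutants than the tissue contains. So build a strict set too, accepting a molecule only if Illumina saw its UMI in that nucleus, assigned to MTOR. Let strict calls tell you which types carry the mutation. Because strictness loses real molecules, use permissive calls to compare expression, only within those types, checking that both sets agree in direction. And if mutant microglia survive strict calling? Labs disagree about them, so test DNA before you filter them out.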